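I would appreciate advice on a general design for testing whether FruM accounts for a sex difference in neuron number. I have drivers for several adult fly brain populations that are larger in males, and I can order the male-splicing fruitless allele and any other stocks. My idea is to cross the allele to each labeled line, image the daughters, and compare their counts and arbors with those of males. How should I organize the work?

Organize it around two kinds of fru^M female, one with a wild-type second allele and one with the fru^4-40 deficiency. Your crosses supply only the first, which could make you dismiss FruM wrongly. In male-specific Tk-GAL4 neurons, fru^M/+ females have an incomplete labeled set, whereas fru^M/fru^4-40 females equal males. No cause has been established, and it is not known which other populations do this. Make the comparison for each of yours.

1. Introduce fru^4-40 into each reporter stock. Where a transgene is on the third chromosome, recombine it with the deficiency as needed.

2. Cross to obtain fru^M/fru^4-40 females for the sufficiency test. Collect fru^M/+ females too, and never merge their data with the first group's.

3. Include females without fru^M as the baseline. Use +/+, +/fru^4-40 and fru^M/fru^4-40 males, so that you can see whether the alleles themselves change your cells.

4. Check your labeling tools and keep them the same across groups. Anything inserted at fru contributes to the genotype. The fru^FLP knock-in acts as a hypomorph, judging only from Tk-GAL4 counts in males, so treat it as neither normal nor null. If you need a recombinase, Otd-nls:FLPo is a workable one outside the locus.

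5. Recognize each population by its position and projections, and count it per hemibrain. Report these as labeled cells, since a cell you cannot see may be absent or just faint.

6. For the arbors, trace the neurons, register them to a standard brain, and compare projection volumes.

Then decide population by population. Where both female genotypes reach the male count, you can use the easier fru^M/+ cross for cell number. Where both are low, call neither fully transformed, and look into labeling and doublesex dependence, because these females still make the female form of doublesex. Where only fru^M/+ is low, continue with fru^M over the deficiency.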